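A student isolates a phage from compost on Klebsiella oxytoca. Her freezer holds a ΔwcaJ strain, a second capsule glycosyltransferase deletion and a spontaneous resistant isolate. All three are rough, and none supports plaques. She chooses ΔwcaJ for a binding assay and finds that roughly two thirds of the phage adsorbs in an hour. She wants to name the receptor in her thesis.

She should assay all three mutants and examine their remaining polysaccharide before naming anything.

**Why is ΔwcaJ alone insufficient?** It may have lost bulk capsule yet kept long polymer, and such cells can capture most phage given an hour. Her other rough strains might capture almost none. Laboratories disagree on this behaviour, so she must establish whether it occurs here.

**What should she measure?** With cell densities matched, she should titre free phage at 10 and 60 minutes and calculate percent adsorbed as 100 × (1 − sample titre / cell-free titre at that time). She should also purify phenol–water extracts from about 10⁹ CFU of each mutant and the parent, spin out lipopolysaccharide, and compare sizes by 12% SDS-PAGE with alcian blue.

**How should she read the results?** Increasing adsorption confined to mutants with large polymer makes that polymer the leading candidate. Because the dye is not capsule-specific, she should confirm its identity with a specific depolymerase. Adsorption without detectable polymer favours another receptor, which double mutants can test.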